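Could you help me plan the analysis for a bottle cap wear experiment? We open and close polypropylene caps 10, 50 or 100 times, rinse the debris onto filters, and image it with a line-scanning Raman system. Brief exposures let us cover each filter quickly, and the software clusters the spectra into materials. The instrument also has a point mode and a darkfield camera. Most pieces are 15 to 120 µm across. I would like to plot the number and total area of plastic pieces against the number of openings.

Build both curves from darkfield photographs, and use point mode to establish which pieces are plastic. Brief exposures give poor spectra at particle margins, even when collected a line at a time. Clustering leaves these unassigned, trimming some pieces and losing others. Counts could be roughly twofold low and areas threefold low, although splitting makes counts less predictable.

1. Secure each filter flat and photograph it so that your smallest pieces occupy more than about 50 pixels. If debris from the most worn caps touches, deposit less of the rinse.

2. Smooth the image slightly and compare each pixel with its Gaussian-weighted local mean minus a constant. Start with a 49-pixel window for large debris and a separate 9-pixel pass for small debris. Avoid one global cutoff, which can overlook much of it.

3. Validate this on several images outlined by hand. Adjust the windows, constants and size boundary until the mean relative error across count, total area and summed Feret diameters is lowest. Inspect missed and spurious objects separately, since a good total can hide both.

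4. Collect about 20 s at the middle of each piece and search your library. For curved shavings, aim well within the plastic. Probe a few pieces in several places to see whether one spot is enough. Reserve careful mapping for debris with mixed composition or poor contrast.

5. Add up the confirmed pieces and their photographed areas. When there are too many, identify a random n out of N and scale both totals by N/n.

Findings vary among laboratories, so do not multiply your scans by my rough figures. Lay a scan over its photograph, reunite split pieces, and take longer spectra from visible objects it left blank. The ratio of mapped area to confirmed optical area will tell you how much your system recovers.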